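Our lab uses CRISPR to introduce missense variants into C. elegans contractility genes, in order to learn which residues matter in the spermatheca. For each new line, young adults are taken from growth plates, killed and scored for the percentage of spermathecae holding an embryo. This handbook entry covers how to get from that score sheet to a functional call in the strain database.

1. Flag lines with elevated occupancy for follow-up, because this suggests slow or failed transit.
2. Enter the others as unresolved. Crawling may help clear embryos, so an ordinary score can hide a serious defect.
3. Film their first ovulations under bead immobilization, which removes that possible help. Treat no exit within 30 minutes as failure.
4. Mount wild type alongside, since frequent control failures indicate bad mounting.
5. Enter "no defect detected" only when counts and movies both match wild type. Label movie-only phenotypes "defective under immobilization," because the role of movement remains untested.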